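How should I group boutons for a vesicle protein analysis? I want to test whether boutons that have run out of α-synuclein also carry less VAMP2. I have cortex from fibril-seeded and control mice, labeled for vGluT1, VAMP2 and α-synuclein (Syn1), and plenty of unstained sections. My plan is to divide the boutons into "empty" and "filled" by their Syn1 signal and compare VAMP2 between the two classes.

Your "empty" class rests on Syn1, whose epitope (residues 91–99) may be concealed by aggregation. Many of those boutons could still contain protein. Masking is unproven, so check by repeating the stain on adjacent sections from every mouse with a C-terminal antibody, such as Syn9027. Outline boutons using vGluT1, and fix each antibody's cutoff from its own negative control. If only Syn1 makes most boutons negative, abandon the "empty" label. Relate VAMP2 to continuous α-synuclein intensity within each mouse, since classes are sensitive to cutoffs, and trust trends that both antibodies show.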